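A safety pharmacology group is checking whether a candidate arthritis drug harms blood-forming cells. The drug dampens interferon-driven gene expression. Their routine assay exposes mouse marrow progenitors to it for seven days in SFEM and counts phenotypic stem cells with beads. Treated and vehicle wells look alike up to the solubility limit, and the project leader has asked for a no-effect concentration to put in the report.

Start with what determines the number of stem cells in a well. Growth is multiplicative, so write

log N = donor + medium + drug effect in that medium + error.

Dividing a treated count by the same donor's vehicle count in the same medium cancels the first two terms. Call this ratio R. What remains is the drug's effect in that particular medium.

That qualification matters for a drug that lowers basal interferon signaling. In albumin-containing SFEM, cells mature rapidly and secrete inflammatory cytokines that may stand in for the lost signal. Every concentration shares this background, so a whole dose curve can be flat despite a real dependence. Exposing it takes a second, low-inflammation environment, which polyvinyl alcohol (PVA) medium provides. The quantity to estimate is therefore

D = log(R in PVA) − log(R in SFEM).

First, give every donor all four conditions. Make the PVA medium from F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Grow 100,000 Lin−cKit+ cells/ml on fibronectin in 5% oxygen, exchanging two-thirds of the drug-containing medium every two to three days.

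Second, run the concentration series in PVA, alongside another inhibitor of the target and a control that suppresses expansion in both media.

Third, verify the contrast between environments with lineage staining and assays for CCL5, IL-1β and IFN-β.

Fourth, count Lin−Sca-1+cKit+CD150+CD48− cells per well on days 3 and 7, since percentages can rise while numbers fall. Test the donors' D values against zero. Negative values show that the routine assay underestimates inhibition relative to PVA.

Finally, compare interferon-response genes and unbound drug between media. D cannot distinguish compensation, which remains unproven, from binding to albumin.

Report a separate no-effect concentration for each medium. Neither establishes safety in people or in dormant marrow stem cells, and functional claims require transplantation.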